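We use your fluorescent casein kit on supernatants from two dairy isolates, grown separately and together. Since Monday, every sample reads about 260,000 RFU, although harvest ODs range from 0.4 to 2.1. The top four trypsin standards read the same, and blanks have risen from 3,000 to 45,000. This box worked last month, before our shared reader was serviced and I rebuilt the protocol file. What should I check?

The gain in your rebuilt protocol is almost certainly too high. Identical readings from different samples and standards suggest that 260,000 RFU is the detector's ceiling, and extra gain would also explain the 15-fold rise in blanks.

The quickest test is to read one fresh plate of blanks, standards and a few samples at several lower gains. If the top standards separate, you have your answer. Work through these in order:

1. Reset the gain. Adjust it so that the highest standard, fully developed, reads about 80% of maximum, then fix that value for every plate. Recover the other settings from last month's results file if you can, although servicing may have changed the sensitivity.

2. Check the optics. For fluorescein-labeled casein, use about 485 nm excitation and 520 to 535 nm emission, confirming against the kit insert. Wrong filters or wide bandwidths can leak excitation light and raise the blank. Also match the previous read direction and plate type, normally top reading in black plates.

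3. Test the substrate if blanks remain high relative to the standards. Compare buffer alone, your current working substrate and an unused aliquot in fresh buffer over an hour. A steadily climbing blank suggests protease contamination, while high but stable fluorescence in only the current substrate suggests degradation. Replace the affected solutions in either case.

If none of this helps, read the same plate on another instrument. A normal curve there means your reader needs the service engineer, while failure on both points to the reagents.

Once the standards behave, run supernatants neat, 1:5 and 1:25 alongside matching dilutions of sterile medium. Use readings within the standard curve, since substrate depletion can also hide differences between single and mixed cultures.

The saturated readings since Monday cannot be rescaled, so repeat those samples from retained supernatant if you have it. Save the corrected protocol as a locked copy to protect it on the shared reader.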